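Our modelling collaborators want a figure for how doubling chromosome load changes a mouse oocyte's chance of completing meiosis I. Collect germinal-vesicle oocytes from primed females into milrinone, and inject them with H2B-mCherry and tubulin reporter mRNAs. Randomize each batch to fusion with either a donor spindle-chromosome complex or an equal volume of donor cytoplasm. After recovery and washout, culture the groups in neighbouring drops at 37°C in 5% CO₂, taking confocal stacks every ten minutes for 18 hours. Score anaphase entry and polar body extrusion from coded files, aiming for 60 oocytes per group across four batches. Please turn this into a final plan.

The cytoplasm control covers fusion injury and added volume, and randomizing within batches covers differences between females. Both groups also receive 18 hours of imaging, but would the same exposure harm them equally? An oocyte with twice the labelled chromatin and an extra spindle might tolerate less light than one given cytoplasm. I cannot tell whether it does, but if so, filming would widen or even create the gap in every batch while the controls looked healthy. The modellers want the chance of completing division, and I can measure that without a movie.

I will inject and fuse as drafted, then randomly split each arm of every batch between the confocal and an incubator, with medium and timing matched. I will aim for 60 unfilmed oocytes per arm, adding batches as needed. At 18 hours, all four groups will be scored blind for polar body extrusion, with chromosome spreads to confirm segregation. The modellers will receive the unfilmed difference between cytoplasm and complex recipients, with a confidence interval accounting for batch. Any additional deficit under the microscope will be reported separately as possible sensitivity to imaging.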